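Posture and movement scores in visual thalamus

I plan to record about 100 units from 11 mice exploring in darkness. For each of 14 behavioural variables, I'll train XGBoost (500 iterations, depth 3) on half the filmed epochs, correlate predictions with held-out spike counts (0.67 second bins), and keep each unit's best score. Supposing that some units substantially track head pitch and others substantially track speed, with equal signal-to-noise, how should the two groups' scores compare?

The detail to notice is that each score is the best of 14 flexible fits to time series. Behaviour and firing can both vary slowly, so an unrelated variable can earn a positive test correlation by chance, and taking the maximum favours those lucky results.

How large is that effect? Scoring on held-out epochs means that fitting noise in the training data generally lowers the score. Ten minutes of test data would contain about 900 bins. If behaviour stays correlated for a few seconds, that leaves roughly 100 to 300 independent samples, and the best of 14 chance correlations would be around 0.1 to 0.2. This matters when deciding whether a weakly scoring unit is tuned at all. Your units are substantially tuned, however, so the true variable or a close correlate should nearly always win, and selection will add little. Both groups also go through the same selection.

The model has no strong reason to favour either variable. Boosted trees can approximate curved or monotonic tuning, and their splits depend on the order of values, so the different units and skew of pitch and speed hardly matter.

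The two groups should therefore have similar, clearly positive scores. Each will fall a little below the ceiling set by its noise, which is the square root of the fraction of spike-count variance explained by the tuning. For example, tuning that explains 25% of the variance would give correlations approaching 0.5 in either group.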